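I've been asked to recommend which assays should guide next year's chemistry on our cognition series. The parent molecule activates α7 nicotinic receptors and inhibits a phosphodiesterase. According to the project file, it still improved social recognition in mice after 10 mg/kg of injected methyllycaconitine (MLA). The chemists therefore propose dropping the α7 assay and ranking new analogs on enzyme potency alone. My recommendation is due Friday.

The whole ranking scheme depends on whether MLA actually blocked α7 in those brains, and nobody measured that. Little MLA gets in, and this dose could leave roughly five sixths of the receptors available. That is plenty for an agonist needing only a small share. We could spend a year removing the very activity that makes the series work.

I'll recommend keeping both assays until we have a proper test. The case against injected MLA is thinly documented and experience varies among labs, so I'll request occupancy for both MLA and NS-6740, which can approach saturation at 10 mg/kg subcutaneously. We need about four mice per dose, on the behavioral schedule, with forebrain radioligand binding converted to occupancy as 100 × (1 − treated/vehicle specific binding).

Whichever blocker nearly saturates must inhibit our molecule's α7 currents, spare the enzyme, leave baseline behavior alone, and block a known agonist. Then we'll repeat social recognition at a low effective dose. If the benefit vanishes, α7 stays in the ranking. If it persists, I can support prioritizing the enzyme.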